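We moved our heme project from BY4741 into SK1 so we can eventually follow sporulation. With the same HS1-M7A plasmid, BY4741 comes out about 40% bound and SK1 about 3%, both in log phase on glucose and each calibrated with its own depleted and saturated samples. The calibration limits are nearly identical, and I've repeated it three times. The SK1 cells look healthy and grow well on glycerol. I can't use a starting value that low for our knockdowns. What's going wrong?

Probably nothing is going wrong, and the likeliest difference is HAP1. In BY4741, a transposon partly disables this transcription factor, which raises labile heme into the range of M7A. With functional Hap1, which SK1 should have, a few percent bound is normal. That is compatible with good growth on glycerol, since the labile pool is a small part of total heme. The strains differ at many other genes too, so if you need to be sure of the cause, confirm your SK1 allele and check whether deleting HAP1 raises occupancy.

1. Switch to the original, tighter-binding HS1 in the same vector. Calibrate it in SK1 with overnight 500 µM succinylacetone and with digitonin, ascorbate and hemin. About 50 to 80% bound is ideal for knockdowns expected to lower heme, and a succinylacetone titration will show whether it detects partial depletion.

2. Compare mKATE2 brightness between the strains in your existing data. If SK1 is much brighter and its dimmer cells show higher occupancy, excess sensor may be swamping the pool, so use a weaker promoter.

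3. If HS1 is saturated or also empty, try M7A with 5-aminolevulinic acid supplementation, accepting that this could mask synthesis defects. Otherwise, use a CYC1-lacZ reporter alongside total heme measurements.

Before the sporulation work, integrate the sensor so it isn't lost without selection. Recalibrate both sensors in acetate medium too, with the nonbinding M7A/H102A variant as a control, because both pH and autofluorescence change as cells starve and form spores.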